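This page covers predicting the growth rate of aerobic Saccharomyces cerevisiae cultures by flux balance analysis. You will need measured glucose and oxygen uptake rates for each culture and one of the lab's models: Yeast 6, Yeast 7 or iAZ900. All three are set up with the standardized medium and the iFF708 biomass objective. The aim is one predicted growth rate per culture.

1. Constrain both uptakes to their measured values. Glucose alone makes predicted growth linear in uptake, unlike real growth.
2. Set the mitochondrial aspartate transport reaction's bounds to (0, 0) for every culture (`r_1117` in Yeast 6 and 7, its equivalent in iAZ900). Otherwise, a high-flux loop through it inflates growth at high glucose-to-oxygen ratios despite both constraints.
3. Leave the aspartate-glutamate exchanger open, since only the one reaction needs blocking.
4. Maximize growth. Adjusting ATP maintenance does not remove the loop, so complete these steps before considering it.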